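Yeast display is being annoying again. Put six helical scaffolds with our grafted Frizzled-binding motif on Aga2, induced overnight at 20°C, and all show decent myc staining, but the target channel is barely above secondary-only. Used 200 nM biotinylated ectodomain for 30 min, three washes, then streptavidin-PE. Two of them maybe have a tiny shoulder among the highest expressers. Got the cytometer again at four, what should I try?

Try preformed tetramers, since weak binders probably fall off during your washes.

1. Mix biotinylated ectodomain with streptavidin-PE at 4:1, about 500 nM to 125 nM, for 20 minutes on ice. Free biotin must have been removed.
2. Stain about 500,000 cells with this plus anti-myc for an hour at 4°C in PBS with BSA.
3. Wash once quickly, ice-cold, and resuspend each pellet just before reading.
4. Compare high expressers with myc-negative cells, prioritizing the two shoulders. Include streptavidin-PE alone, an irrelevant scaffold and, ideally, a known binder.

A signal rising with myc only on your designs suggests real binding, which you can confirm by unlabeled competition. If everything stays flat, check the ectodomain's activity and biotinylation, then try target-coated magnetic beads before redesigning.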